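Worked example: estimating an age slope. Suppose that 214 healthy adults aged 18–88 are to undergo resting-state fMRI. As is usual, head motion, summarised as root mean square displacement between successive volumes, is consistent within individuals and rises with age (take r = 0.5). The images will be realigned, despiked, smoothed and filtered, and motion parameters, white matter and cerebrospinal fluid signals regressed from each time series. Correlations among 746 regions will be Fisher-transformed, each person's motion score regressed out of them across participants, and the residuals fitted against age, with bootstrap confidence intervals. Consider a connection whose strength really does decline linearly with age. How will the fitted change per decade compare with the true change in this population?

The final fit responds only to the age trend left after motion has been regressed out. Because motion correlates with age, that first regression credits motion with some real ageing, even if movement causes no artefact at all.

With age and motion standardised, let connectivity equal b times age plus noise. Its slope on motion is then 0.5b. Subtracting that fitted component removes 0.5 × 0.5b from the age slope, leaving b(1 − r²), or 0.75b. Any linear motion artefact is removed, and a connection with no age effect would still average zero.

Motion might also mark brain ageing, so that people who move more have truly weaker connections than their peers. That would remove further real decline, but it would need a substantial link at fixed age to rival the loss above, and nothing given establishes one.

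The fitted change per decade will therefore be about 25% too shallow: a true decline of 0.040 in Fisher z would appear as 0.030. Bootstrap intervals will centre on that shrunken value. Fitting age and motion together in one model, or residualising both age and connectivity on motion, removes this bias, at the cost of a standard error about 15% larger than with uncorrelated predictors.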